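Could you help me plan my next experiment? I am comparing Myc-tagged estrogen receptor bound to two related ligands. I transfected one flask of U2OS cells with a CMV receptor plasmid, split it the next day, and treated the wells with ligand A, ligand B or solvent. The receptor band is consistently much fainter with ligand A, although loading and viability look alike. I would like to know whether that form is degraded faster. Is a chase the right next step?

Yes, go ahead with the chase. A backbone can mislead you when you compare different coding sequences, because it may limit one much more than the other. That situation calls for retesting both with another 5′ untranslated region. Your wells all came from one transfection with one coding sequence, so there is no unequal pairing of insert and vector to untangle by recloning.

1. Split a transfected pool as before, and add cycloheximide together with each ligand or solvent.
2. Harvest at time zero and at intervals over the next several hours, while the cells remain healthy.
3. Blot within the linear range, correct for loading, and divide each signal by its own starting value.
4. Plot the natural logarithm of the remaining fraction against time. If the plot is straight, the half-life is 0.693 divided by the magnitude of the slope.
5. Compare slopes across independent transfections.

A steeper decline with ligand A supports faster degradation. If the slopes match, measure receptor mRNA and synthesis next.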